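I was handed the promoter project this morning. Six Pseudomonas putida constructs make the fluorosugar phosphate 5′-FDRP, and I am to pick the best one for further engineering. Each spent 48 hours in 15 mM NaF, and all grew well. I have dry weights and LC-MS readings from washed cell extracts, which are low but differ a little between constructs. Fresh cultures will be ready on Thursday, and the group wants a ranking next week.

I cannot rank production from these extracts, because most of the 5′-FDRP is probably in the medium. Its charge tempts me to place it inside, but fluoride can damage membranes even when growth looks fine. I might simply pick the construct that retains the most.

On Thursday I will assay medium, wash, and pellet, using spikes to measure recovery. For each, I will multiply concentration by volume and divide by recovery, then rank on the sum per milligram of dry cells. That total holds whether the product leaks or is exported, which remains unsettled.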